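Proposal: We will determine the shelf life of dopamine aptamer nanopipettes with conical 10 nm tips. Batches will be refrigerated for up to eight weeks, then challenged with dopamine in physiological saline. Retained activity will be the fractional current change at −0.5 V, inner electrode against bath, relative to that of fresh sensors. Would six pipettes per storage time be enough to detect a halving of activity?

Review: The replicate count depends on the size of the fresh response, and you have fixed one operating point on a device that conducts unequally in its two directions. When an event reaches a detector by two routes, they can reinforce at one operating point and erase each other at another. Replication cannot restore what has been erased.

Dopamine contracts this aptamer layer. The denser charge strengthens rectification, enlarging the current at negative bias, while the tighter layer probably slows ions and reduces it. Fresh sensors may thus look nearly as inactive as spoiled ones at your voltage. You would be dividing by a number close to zero, and could reject a perfectly good storage method.

Please define activity on the low-current branch, near +0.5 V, where both effects lower the current. Confirm the branches with full sweeps, then run a dopamine series on fresh pipettes alongside a scrambled-sequence control. Look for a decrease of roughly 10%. Halved activity would then mean a difference of about five percentage points, so calculate your replicates from that difference and the scatter between pipettes at +0.5 V.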